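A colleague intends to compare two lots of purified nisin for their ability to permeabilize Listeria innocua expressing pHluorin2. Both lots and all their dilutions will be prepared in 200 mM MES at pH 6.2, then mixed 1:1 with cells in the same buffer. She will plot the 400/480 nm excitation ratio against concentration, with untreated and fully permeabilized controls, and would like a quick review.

The plan is sound. This ratio becomes untrustworthy when acidic, lactate-laden culture supernatant dims the reporter and flattens its two peaks, which can happen even with 200 mM MES. Such samples call for adjustment to pH 6.2, a 440 nm reading to confirm the trough, and repeats of any failures.

Her nisin, however, is purified and already in pH 6.2 buffer, so it brings no acid load to the wells. A falling ratio will mean membrane damage in the ordinary way. She should run the two-wavelength assay as written and compare the curves.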